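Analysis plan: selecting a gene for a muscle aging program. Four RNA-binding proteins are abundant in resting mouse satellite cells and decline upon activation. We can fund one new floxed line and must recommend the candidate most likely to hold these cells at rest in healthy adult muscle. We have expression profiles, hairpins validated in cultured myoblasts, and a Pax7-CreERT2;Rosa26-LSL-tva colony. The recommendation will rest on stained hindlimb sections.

Candidates will be ranked after repeated intravenous RCAS delivery to uninjured mice. Although RCAS prefers dividing cells, this route can label enough TVA-bearing satellite cells to score. Injuring muscle to improve uptake would activate the cells, and we could end up funding a regeneration gene.

**Feasibility.** Evidence is limited, laboratories report mixed results, and no required titer is established. A pilot will measure the labeled share of all Pax7+ cells to set the dose and section count. Injected mice lacking TVA will define background. EdU during dosing will reveal any bias toward dividing cells, since rest at harvest does not prove rest at infection.

**Procedure.**

1. We will concentrate a separate RCASBP(A) stock for each U6-driven hairpin and a scrambled control, all carrying CMV-driven mCherry.
2. Beginning three days after tamoxifen, mice will receive tail-vein injections on three consecutive days. Their muscles will remain untouched.
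3. A subset will be examined at 72 hours, when unlabeled fibers would support reading later fiber signal as fusion.
4. Remaining muscles will be collected three weeks after the final dose, fixed immediately, and imaged for mCherry and laminin with Pax7 or MyoD.

**Outcomes.** Each mouse will contribute the Pax7+ and MyoD+ fractions of its labeled single cells, plus an activation index: labeled fibers divided by labeled single cells across whole sections. Total Pax7 counts can miss activation and will not enter the ranking.

**Decision.** Scrambled controls should be over 95% Pax7+ and under 5% MyoD+, with few labeled fibers. High control MyoD will halt ranking while we look for unintended damage. Otherwise, we will choose the candidate that most consistently raises both MyoD and the index. That finding will apply only to labeled cells, and the conditional knockout will test the whole pool.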